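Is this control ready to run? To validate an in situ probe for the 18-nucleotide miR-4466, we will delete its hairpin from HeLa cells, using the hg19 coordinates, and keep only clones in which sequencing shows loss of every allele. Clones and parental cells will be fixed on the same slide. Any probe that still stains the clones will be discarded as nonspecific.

A surviving allele would be the usual concern, but your sequencing covers that. What remains is the assumption that removing a mapped gene removes its product. When a reference leaves out part of the genome, a short sequence can appear to have one origin while other copies go unlisted.

Here, hg19 lacks most ribosomal DNA, and miR-4466 matches the repeats' 5′ external transcribed spacer as well as chromosome 6. Hundreds of those copies will remain in your clones, so you could discard a probe for correctly finding its sequence.

The control therefore needs validating first. Transcription of the repeats doesn't prove that they supply mature miR-4466, findings on such RNAs differ between labs, and whether this one survives deletion is unknown. Search a telomere-to-telomere assembly with the mature sequence to list the candidate sources. Then measure mature miR-4466 in clones and parental cells by an independent method, such as small-RNA sequencing with ribosomal filters off and multimapping reads kept. Call a clone negative for the mature RNA only if it matches a blank of synthetic RNAs lacking the target, and even then check where any staining lies before discarding a probe, since ribosomal precursor RNA in the nucleolus still carries the sequence.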